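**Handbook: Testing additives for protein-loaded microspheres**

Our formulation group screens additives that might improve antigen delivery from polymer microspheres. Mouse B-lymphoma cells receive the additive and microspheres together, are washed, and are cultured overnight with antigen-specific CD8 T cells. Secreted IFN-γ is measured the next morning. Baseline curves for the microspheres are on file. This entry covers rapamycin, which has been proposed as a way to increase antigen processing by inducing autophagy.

1. Allow for a lower signal, because rapamycin can suppress responses despite washing and normal viability, uptake and MHC-I. Pilot this, as the limited evidence concerns human lines.
2. Pair every condition with minimal peptide, matching responses below saturation. Peptide bypasses processing, so it exposes general suppression.
3. Test ln(drug/vehicle IFN-γ for microspheres) − ln(drug/vehicle IFN-γ for peptide) against zero across experiments. This cancels suppression that scales both equally.
4. Measure labelled-microsphere uptake before attributing any difference to processing, because altered uptake changes the antigen supply.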